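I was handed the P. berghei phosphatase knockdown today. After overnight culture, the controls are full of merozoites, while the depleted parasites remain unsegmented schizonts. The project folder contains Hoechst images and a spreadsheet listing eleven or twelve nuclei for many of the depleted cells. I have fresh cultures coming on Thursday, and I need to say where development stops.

Those entries are really DNA spots. Plasmodium segregates chromosomes within an intact envelope, and its last nuclear division comes with segmentation, so my twelve spots could occupy just six nuclei.

On Thursday I will score Giemsa nuclei and Hoechst foci separately from each culture, comparing the fraction above ten with controls for each stain. If foci stay plentiful while Giemsa counts collapse, I will suspect a failed final division. Evidence for that reading is limited, and crowded nuclei can merge on smears, so I will image the envelope before asserting it.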